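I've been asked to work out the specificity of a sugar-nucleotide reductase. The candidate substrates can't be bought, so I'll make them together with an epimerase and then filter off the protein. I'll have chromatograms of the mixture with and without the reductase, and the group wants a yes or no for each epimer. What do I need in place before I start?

My first instinct is to tick off whichever peaks get smaller. That could overcount, because using up one epimer can pull its partners down even in a filtered mixture. The known case involves a single *Campylobacter jejuni* epimerase and filtration protocol, so I need to watch for it in mine. Leftover epimerase is the probable but untested explanation, and I can't exclude spontaneous change or something in my reductase stock.

So every yes needs a product behind it. I'll take a time course with the first sample inside five minutes. If three peaks fall and only one product grows, I'll suspect interconversion. Against the tube without reductase, I'll compare products, cofactor use and free nucleotide, to catch comigration and decay.

I also need the starting isomer in a reaction that has never seen epimerase. Extra products in the full mixture will point to the other epimers, though not to a particular one. For that I'll try a short incubation with a more selective epimerase and seek product configurations. Any epimer I can't connect to a product goes down as unassigned.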